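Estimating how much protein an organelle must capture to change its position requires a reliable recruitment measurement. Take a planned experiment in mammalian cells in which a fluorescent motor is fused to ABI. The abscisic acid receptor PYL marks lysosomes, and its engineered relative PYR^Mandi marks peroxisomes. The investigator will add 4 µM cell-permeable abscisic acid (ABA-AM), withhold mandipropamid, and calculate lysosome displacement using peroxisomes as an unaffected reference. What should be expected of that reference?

The reference may move too. Micromolar ABA-AM can weakly activate PYR^Mandi, placing motors on peroxisomes and biasing the calculated displacement. Before tracking, test each receptor alone with the ABI fusion against vehicle and both ligands separately, at the planned doses and duration. Where ABA-AM recruits to peroxisomes, try reducing it first. A concentration of 200 nM is a reasonable opening choice, although it guarantees neither selectivity nor sufficient lysosomal recruitment. Use peroxisomes as the reference only if, with both receptors present, they behave as they do in vehicle.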